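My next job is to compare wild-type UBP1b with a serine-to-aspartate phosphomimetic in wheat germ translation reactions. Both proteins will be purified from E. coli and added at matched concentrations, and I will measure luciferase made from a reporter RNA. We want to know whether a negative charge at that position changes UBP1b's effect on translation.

I'm treating wild type as the uncharged case, but is it? UBP1b can carry serine, threonine and tyrosine phosphate straight out of E. coli. If my serine is occupied, I could miss a real effect.

I'll map both preparations by mass spectrometry and blot about 5 µg of each for phosphoserine and phosphothreonine, with and without lambda phosphatase, including a known phosphoprotein. The digest takes 2000 units per 10 nmol in 50 µL of buffer with 2 mM MnCl2, at 30 °C for an hour. From appearance alone, that clears only the lower of UBP1b's two bands, so "treated" won't mean "phosphate-free". Any phosphatase must be removed before translation.

Wheat germ extract can also add phosphate to UBP1b. I'll map protein recovered from the reaction against the same preparation without extract, attributing only increases to the extract.

If that serine is essentially unmodified and the proteins otherwise match, I'll interpret the comparison as planned. Otherwise I'll add an alanine variant before drawing conclusions about charge.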